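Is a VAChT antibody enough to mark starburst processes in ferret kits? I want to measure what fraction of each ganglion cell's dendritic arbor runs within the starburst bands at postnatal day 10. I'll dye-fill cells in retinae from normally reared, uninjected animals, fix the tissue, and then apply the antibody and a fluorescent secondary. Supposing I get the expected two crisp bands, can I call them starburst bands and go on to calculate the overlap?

Yes. Those two bands in the inner plexiform layer are the standard landmark for starburst processes, and your measurement is a routine use of them.

VAChT targeting does cause trouble when an antibody carries a toxin into a living eye. In developing ferrets, that immunotoxin strips the central retina of horizontal cells as thoroughly as starburst cells, despite selective staining by the antibody. People using it need to count cell classes across the retina and ascribe their findings to the treatment.

Your kits are uninjected, and the antibody first meets the tissue after fixation. No living cell can swallow a conjugate, and no starburst cells are being killed, so nothing can die as a consequence. All you need the antibody to do is stain.

Here is the usual workflow.

1. Fill the ganglion cells with a fixable dye, allowing it to reach the dendritic tips, and fix the retina in paraformaldehyde.
2. Wash, then block and permeabilize in serum with detergent.
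3. Incubate with the VAChT antibody under your normal whole-mount conditions. Wash, add a secondary whose color is distinct from the fill, and wash again.
4. Mount without compressing the tissue, and collect a two-channel confocal stack through each arbor and both bands.
5. Trace the dendrites and outline the bands. The band nearer the ganglion cell layer is the ON band, and the one nearer the inner nuclear layer is the OFF band.
6. For each cell, divide the dendritic length lying inside each band by its total dendritic length. Add the two fractions for overall overlap.

Go ahead with the dye and the one antibody, and report those fractions as costratification with the ON and OFF starburst bands at day 10.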